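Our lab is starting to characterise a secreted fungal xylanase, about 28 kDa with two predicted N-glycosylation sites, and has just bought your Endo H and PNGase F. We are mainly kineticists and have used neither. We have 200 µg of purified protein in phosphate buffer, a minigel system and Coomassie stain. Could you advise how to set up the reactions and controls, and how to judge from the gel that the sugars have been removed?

Start with denatured protein to establish the fully digested position. Set up four tubes with 5 µg each: Endo H, PNGase F and a matching mock without enzyme for each.

Heat each sample in 10 µL of 0.5% SDS and 40 mM DTT at 95 °C for 10 minutes, then cool. Bring to 20 µL with the appropriate supplied buffer, water and 1 µL of enzyme, checking the amount against the datasheet. Endo H works at pH 5.5 to 6, so exchange your stock first if its phosphate would overwhelm that buffer. PNGase F needs about pH 7.5 and 1% NP-40, without which SDS inhibits it. Incubate for one to two hours at 37 °C. Digest RNase B in parallel as a positive control, which should drop from about 17 to 14 kDa with either enzyme.

Load about 2 µg per lane on a 12 or 15% gel. Include each enzyme alone, because Endo H (about 29 kDa unless it is a fusion) and PNGase F (about 36 kDa) could be mistaken for your xylanase.

Look for a sharper, faster band, typically 1 to 3 kDa lower per glycan, or more if hyperglycosylated. Digestion is complete when extra enzyme or overnight incubation moves it no further. Endo H leaves one GlcNAc per site, so its product may sit fractionally higher. If only RNase B shifts, your sites are probably unoccupied. Fungal proteins often also carry O-mannose, which neither enzyme removes, and intact mass spectrometry will reveal that.

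For kinetics, digest 20 to 30 µg overnight without heating, detergent or DTT, using several times more enzyme per microgram. I'd try Endo H first, since fungal glycans are usually sensitive to it. Check completion against the denatured digest, and compare activity with an identically incubated mock.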